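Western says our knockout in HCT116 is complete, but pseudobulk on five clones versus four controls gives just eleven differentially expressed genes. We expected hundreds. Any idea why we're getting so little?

Most likely, variation between HCT116 clones is swamping the effect. Start with a sample-level PCA and per-clone expression of known targets.

1. If knockouts scatter, check each against controls, model batch, and run ranked gene set tests. Clones may be changing different genes, particularly after losing a chromatin regulator.
2. If known targets are unchanged, a truncated protein may have escaped your antibody. Check reads for exon skipping and blot for another epitope.
3. If counts are sparse, aim for at least 100 cells per clone or use bulk RNA-seq. Give DESeq2 summed raw counts.
4. If everything is tight, the clones may have adapted, or the gene may need a stimulus. Losing a chromatin regulator might also send individual cells in different directions, which pseudobulk averages away, so in that case compare within-clone spread in single-cell PCA against depth-matched controls.

The best fallback is acute knockout in pools, using three guides and harvesting around day five, with and without stimulation.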